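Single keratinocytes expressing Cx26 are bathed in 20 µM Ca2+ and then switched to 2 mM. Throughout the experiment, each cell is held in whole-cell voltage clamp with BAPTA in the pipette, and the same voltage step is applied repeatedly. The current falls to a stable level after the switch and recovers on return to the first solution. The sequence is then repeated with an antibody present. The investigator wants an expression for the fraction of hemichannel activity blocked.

The derivation depends on what generates the signal. When keratinocyte Ca2+ fluorescence is integrated after calcium is restored, a delayed cellular wave contributes much of the area, and starting at 20 µM can suppress it. Here the amplifier records membrane current directly, with cytosolic Ca2+ buffered. No wave is needed to produce the measurement, so standard current subtraction is appropriate.

For N channels with unitary conductance γ and open probability P, the current at voltage V is

I = NγP(V − E) + L,

where E is the reversal potential and L is background current. At 2 mM Ca2+, P falls sharply. Provided L is unchanged, subtraction gives

D = I(20 µM) − I(2 mM) = Nγ(P_low − P_high)(V − E).

An antibody that silences a fraction b of the channels replaces N with (1 − b)N. The remaining factors cancel in the ratio, leaving

b = 1 − D_antibody/D_control.

Calculate b for each cell and average across cells, with the usual checks on seal stability, series resistance and rundown. Keep the 20 µM bath, which provides a large current to measure.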